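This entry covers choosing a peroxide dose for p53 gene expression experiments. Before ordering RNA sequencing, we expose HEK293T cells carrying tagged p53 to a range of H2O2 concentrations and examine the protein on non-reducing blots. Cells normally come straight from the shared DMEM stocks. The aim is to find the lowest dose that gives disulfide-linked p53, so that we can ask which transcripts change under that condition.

These bands appear when disulfides form faster than cells remove them. High-glucose culture can all but erase them, probably by supporting removal, which would mislead your choice of dose.

1. Grow cells beforehand in 1 g/L glucose DMEM, because PBS during exposure alone will not restore the bands. Pilot overnight against several days.
2. Titrate peroxide and prepare sequencing samples in that medium, so the dose carries over.
3. Compare 4.5 g/L cultures, because evidence for this effect is limited.
4. Leave dishes untreated in both media, since glucose limitation may itself cause oxidation.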